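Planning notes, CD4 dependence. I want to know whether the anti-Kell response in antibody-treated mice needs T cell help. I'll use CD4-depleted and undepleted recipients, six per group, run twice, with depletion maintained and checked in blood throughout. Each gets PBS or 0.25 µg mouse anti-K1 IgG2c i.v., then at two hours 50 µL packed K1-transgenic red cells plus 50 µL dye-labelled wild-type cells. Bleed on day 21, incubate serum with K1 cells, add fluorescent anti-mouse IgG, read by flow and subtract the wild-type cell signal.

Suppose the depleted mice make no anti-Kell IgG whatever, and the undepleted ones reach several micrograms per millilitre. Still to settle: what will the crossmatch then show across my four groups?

Both undepleted groups will be clearly positive, and both depleted groups will sit at or very near background, whether they received PBS or anti-K1.

The secondary cannot tell injected IgG2c from the recipient's own IgG, so could leftover monoclonal make the depleted, treated mice look like responders? The 0.25 µg dose spreads through roughly 2 mL of plasma and interstitial fluid, giving about 0.1 µg/mL. With a half-life of around a week, that falls to roughly 0.01–0.02 µg/mL by day 21. Binding to the transfused K1 cells and removal with them will lower it further. Even ignoring that loss, the residue is under about 1% of a response of several micrograms per millilitre, so it could give a faint shift at most.

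Subtracting the wild-type signal removes nonspecific binding, leaving the Kell-specific response. I'll compare depleted with undepleted mice within each treatment. Loss of the signal with depletion will mean that the anti-Kell IgG response needs CD4 help, including in antibody-treated mice.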